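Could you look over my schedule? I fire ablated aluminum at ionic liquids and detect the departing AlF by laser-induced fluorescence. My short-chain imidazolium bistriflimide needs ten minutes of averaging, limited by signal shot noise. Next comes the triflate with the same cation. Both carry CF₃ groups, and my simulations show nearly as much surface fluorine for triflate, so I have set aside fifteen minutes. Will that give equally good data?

Set aside about two and a half hours. The anion can change AlF yield more than tenfold even at similar fluorine exposure, so a small margin on the simulation will not cover you.

Start from triflate's empirical signal ratio to bistriflimide, r = 0.07–0.10. With your noise, time scales as 1/r, turning ten minutes into roughly 100–140. If background takes over at this weaker signal, you will need longer still.

That ratio has little testing behind it. Alternate both liquids at the same fluence first, then finalize the schedule from your own value.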